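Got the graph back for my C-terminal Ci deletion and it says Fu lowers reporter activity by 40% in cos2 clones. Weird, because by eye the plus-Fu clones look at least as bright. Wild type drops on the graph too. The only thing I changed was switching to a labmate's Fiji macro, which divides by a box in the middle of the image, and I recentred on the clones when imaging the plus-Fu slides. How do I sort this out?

The macro is almost certainly the cause. Recentring put its reference box on the bright plus-Fu clones, so you divided them by their own signal, which would explain wild type dropping too.

1. Display the box on a few images from each group and compare its raw values. Expect higher readings with Fu.
2. Remeasure the existing images blind, subtracting background and dividing each clone by a clone-free stretch of the AP border stripe. If the deletion alters that stripe, compare alleles against wild-type discs stained alongside.
3. Check that wild type now rises with Fu, or rerun your old method, before interpreting the deletion.

You only need to reimage if recentring cropped out the reference, pixels are saturated or settings differed. Have the macro save its region overlays from now on.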